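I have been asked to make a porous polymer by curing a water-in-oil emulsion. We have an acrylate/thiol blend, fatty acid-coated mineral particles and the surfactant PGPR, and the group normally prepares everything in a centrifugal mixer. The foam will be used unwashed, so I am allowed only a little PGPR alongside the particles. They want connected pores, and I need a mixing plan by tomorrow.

Ordinarily I would premix both stabilizers, but that can prevent a stable emulsion. Saving this small surfactant dose until all the water is in can leave closed pores. So I will disperse the particles, incorporate two thirds of the water, add PGPR diluted in monomer, and then incorporate the rest, which probably supplies fresh interface for it. I will emulsify by shaking, since our centrifugal mixer may fail with particles. Results differ between labs, so I will compare all three timings at one dose, looking for pore windows by electron microscopy.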